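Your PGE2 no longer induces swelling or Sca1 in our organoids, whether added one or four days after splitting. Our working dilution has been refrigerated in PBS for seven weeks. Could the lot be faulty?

A faulty lot is possible, but the seven weeks in PBS is much more likely to be the cause, especially if this lot worked at first. PGE2 breaks down in aqueous solution even in the fridge, so working dilutions should be made on the day. Losing both readouts at both dosing times fits an inactive solution.

Make a fresh dilution from powder or a frozen solvent stock. For storage, dissolve it at 10 mM in anhydrous DMSO or ethanol and keep tightly capped, single-use aliquots at -20°C, or preferably -80°C. Dilute into medium just before dosing, keep the solvent at or below 0.1%, and replace it daily in longer treatments.

You can settle this on one plate. Compare vehicle, the old dilution at your usual dose, fresh PGE2 at 0.1 and 1 µM, and forskolin at 5 to 10 µM, which causes swelling without needing the PGE2 receptor. Add a different lot if you can borrow one. Photograph the same organoids before dosing and after one to three hours, then measure Sca1 at 24 to 48 hours. Keep the old dilution only for this test.

If fresh PGE2 works, the lot is fine. If it fails while forskolin works, suspect the stock or the lot, and try an unopened vial. Should that also fail while another lot works, request a replacement, quoting the lot number, storage history and comparison.

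If no PGE2 works, or forskolin fails too, look at the culture. Thaw an earlier passage and check for recent medium changes. Organoids that are already cystic, as in Wnt-rich medium, can have little room to swell and high baseline Sca1. If swelling returns without Sca1, check Ly6a and Clu by qPCR to separate a staining problem from a missing response.

For routine or multi-day treatments, 16,16-dimethyl PGE2 lasts longer in culture, though it needs its own titration and should also be stored frozen in solvent.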